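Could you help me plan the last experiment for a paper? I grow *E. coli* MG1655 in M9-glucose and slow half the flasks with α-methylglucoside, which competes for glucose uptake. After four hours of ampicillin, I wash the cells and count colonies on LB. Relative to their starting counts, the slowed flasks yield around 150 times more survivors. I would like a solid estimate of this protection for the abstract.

Recount both groups by most probable number (MPN) in the liquid medium each was treated in, omitting only ampicillin. Wall-damaged survivors from fast cultures can be undercounted tens of times on LB agar while slowed cells plate well, so your protection could be just a few-fold.

Wash fresh samples and restore their volume. Run eight tenfold series per sample, 50 µL into 450 µL, far enough to leave sterile wells. Incubate at the growth temperature, protected from drying, for several hours plus 28 doublings, and until no further wells cloud. Convert positive wells to concentrations with an MPN calculator, then divide by pretreatment counts made identically. Eight series give a standard error near 0.2 log₁₀ per count, so include independent cultures.

Plate those suspensions too. The MPN-to-colony ratio should start near one. If treatment raises it unequally between groups, put the MPN effect in your abstract. The size of this bias is poorly established across strains, so measure yours. Until then, claim only better colony-forming recovery on LB.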